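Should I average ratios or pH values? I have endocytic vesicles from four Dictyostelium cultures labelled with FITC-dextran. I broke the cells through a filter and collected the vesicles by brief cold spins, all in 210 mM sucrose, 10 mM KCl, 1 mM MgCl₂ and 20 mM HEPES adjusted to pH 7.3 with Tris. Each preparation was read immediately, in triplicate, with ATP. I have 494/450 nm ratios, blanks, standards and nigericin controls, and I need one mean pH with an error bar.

Convert each preparation to pH first, and then average the four values.

With isolated Dictyostelium vesicles, it is worth looking at the buffer before doing any arithmetic. Monovalent ions beyond about 25 mM can leave them aggregated and too alkaline, and later ATP may not repair the loss. Your recipe has only 10 mM KCl, gets its osmotic support from sucrose, and gains no sodium or potassium from titration. The excess salt that causes the trouble is absent, so there is no reason to change buffers or repeat the isolation.

Subtract the blank at each wavelength, recalculate the ratios, and average the triplicates within each preparation. Read each average off your calibration curve, staying within the range of the standards. The order matters because that curve is not linear. Report the mean pH and standard deviation with n = 4, since repeated readings are not independent cultures.

Experience with the salt limit varies between labs, so confirm your own gradient in the ordinary way: your nigericin controls should have moved up towards pH 7.3.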